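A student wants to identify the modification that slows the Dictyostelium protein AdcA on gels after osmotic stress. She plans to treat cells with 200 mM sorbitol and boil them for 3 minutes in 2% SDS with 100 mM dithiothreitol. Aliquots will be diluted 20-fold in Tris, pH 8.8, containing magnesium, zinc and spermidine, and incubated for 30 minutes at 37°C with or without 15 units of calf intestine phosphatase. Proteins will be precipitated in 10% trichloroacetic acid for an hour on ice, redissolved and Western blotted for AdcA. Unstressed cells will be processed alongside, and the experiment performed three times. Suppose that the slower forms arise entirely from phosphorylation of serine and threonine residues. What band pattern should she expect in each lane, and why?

I first want to know whether the handling could erase the shift without any enzyme. Phosphoserine and phosphothreonine can undergo beta-elimination, but that normally needs strong alkali, around pH 12 to 13. At pH 8.8, hydroxide is roughly a thousand to ten thousand times less concentrated, so losses over 30 minutes should be negligible. Both residues also tolerate cold trichloroacetic acid, which would threaten an acid-labile modification such as phosphohistidine. Boiling in SDS should already have inactivated the cells' own phosphatases.

Next I wonder whether the added enzyme survives the carryover. Twentyfold dilution leaves 0.1% SDS and 5 mM dithiothreitol. The thiol can bind zinc and gradually inactivate the enzyme, but calf intestine phosphatase is fairly tolerant of dilute SDS, lysate protein binds some detergent, and the buffer supplies zinc and magnesium. Fifteen units nominally turn over about 15 micromoles of model substrate per minute, whereas a gel-sized aliquot contains, roughly, nanomoles of phosphate esters at most, with AdcA a tiny share. Even allowing for much slower action on proteins and loss of most of the activity, there should be capacity to spare. Phosphate carried over from the cells should be too dilute to overturn that margin, and denaturation should make the sites accessible.

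I therefore expect the stressed sample without phosphatase to retain its slower band or ladder, alongside any AdcA that remained unmodified. With phosphatase, those forms should collapse into a single faster band, because removing the phosphates restores normal SDS binding and migration. Unstressed samples should show mainly that fast band with or without enzyme, and any faint upper band from basal phosphorylation should disappear on treatment. Retention of the shift in the mock incubation, together with its loss in the enzyme lane, would support phosphorylation as the cause, although it would not identify the residues.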